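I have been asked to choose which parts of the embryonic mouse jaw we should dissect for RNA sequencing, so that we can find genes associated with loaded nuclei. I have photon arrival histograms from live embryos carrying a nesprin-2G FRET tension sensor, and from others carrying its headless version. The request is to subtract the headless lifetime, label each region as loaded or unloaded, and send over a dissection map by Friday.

Every gene list will inherit my labels, so I must test that zero first. Headless controls usually have more FRET and shorter lifetimes than their sensors, but nesprin-2G and NEMP1 controls can read longer in mouse embryos. The evidence is narrow and the cause unproven, yet subtraction could make me label loaded tissue as slack.

I will fit each whole field with two exponentials convolved with the instrument response. The fast one is probably autofluorescence, so I will fix its lifetime and the response when fitting nuclei, keeping only the slower lifetime. Averaging both would put tissue background into my map.

Next I will compare construct means and check that the headless protein sits at the envelope and reads consistently across the jaw. I also need donor-only embryos, which should read longest, and Rho-kinase inhibition, which should shorten the sensor's lifetime against vehicle.

I can subtract a control that passes these checks if it reads below the sensor and relaxation narrows the gap. Either way, my map will rank regions by the force-responsive sensor's own lifetime, with embryos as replicates.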